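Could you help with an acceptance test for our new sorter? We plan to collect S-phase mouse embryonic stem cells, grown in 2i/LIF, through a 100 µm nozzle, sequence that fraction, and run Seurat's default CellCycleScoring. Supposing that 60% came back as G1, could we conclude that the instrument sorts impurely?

Your measure of contamination is a label awarded for lack of evidence. Such a label cannot distinguish things that belong under it from things the test fails to detect, a particular risk when the test was built on different material.

Here, G1 means only that two scores based on human tumor genes were negative. Those genes probably suit your cells badly, so you could reject a perfectly good sorter.

Even verified S-phase cells of this kind, scored alone, come out mostly G1, far beyond the quarter that zero-centered scores would give. The occasional S and G2/M calls correspond to early and late S. Your 60% would therefore establish nothing about purity. Judge the instrument by remeasuring the sorted fraction's DNA content. If you also want RNA markers of S-phase progression, avoid importing another line's list: sequence DNA and RNA from the same cells, and select genes that follow the fraction of the genome replicated.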